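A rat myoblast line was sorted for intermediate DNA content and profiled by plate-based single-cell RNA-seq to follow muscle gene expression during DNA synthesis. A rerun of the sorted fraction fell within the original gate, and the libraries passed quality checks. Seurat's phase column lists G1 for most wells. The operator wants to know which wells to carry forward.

**Likely cause:** Seurat needs no positive evidence to call G1, only two negative scores. Its markers come from human tumors and its control genes are loosely matched, so most replicating cells can meet that condition. Converting symbols to rat orthologs does not correct a biological mismatch.

**Remedy:** Carry all good wells forward, trusting DNA content over the labels. Order them by recorded dye intensity if available.

For finer staging, sequence DNA and RNA from the same myoblasts, including G1 controls. Correct binned DNA counts against those controls, call replicated bins with a two-state hidden Markov model, and calculate the percentage replicated. In cells at 10–90%, fit log expression against that percentage with generalized additive models. Build a diffusion map from expressed genes passing a 0.05 false discovery rate. Derive this list locally, because progression markers transfer poorly.

**Check:** Evidence comes from just one mouse and one human line, so the error rate in rat is uncertain. Confirm that the map follows replication and that Plk1 rises along it in independent myoblast data.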